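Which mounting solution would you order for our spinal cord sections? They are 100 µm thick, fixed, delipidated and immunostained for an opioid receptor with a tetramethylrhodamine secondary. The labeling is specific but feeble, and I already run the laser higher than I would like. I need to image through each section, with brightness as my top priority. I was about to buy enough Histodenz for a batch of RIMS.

Hold off on the RIMS. Histodenz is iohexol, which suppresses the fluorescence of rhodamines and other xanthene dyes, and a solution that concentrated would probably push your laser higher still. Swapping in another iodinated contrast agent is unlikely to solve this.

I would try two alternatives. Because your sections are thin and delipidated, iodine-free 47% 2,2'-thiodiethanol (TDE) may clear them sufficiently. The other is OPTIClear, whose lower iohexol content should cost you less signal than RIMS. It consists of 20% N-methylglucamine, 25% TDE and 32% iohexol by weight per volume, taken to pH 7-8 with HCl.

The size of the loss needs measuring for your dye. Photograph superficial structures in two expendable sections in buffer, equilibrate one in each solution, and repeat the exposures exactly. Subtract background and divide each new intensity by its original value. Next, examine the far side of each section, both immediately and after your usual imaging delay. Adopt the brighter option provided that it shows the full thickness, and standardize the soaking time.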